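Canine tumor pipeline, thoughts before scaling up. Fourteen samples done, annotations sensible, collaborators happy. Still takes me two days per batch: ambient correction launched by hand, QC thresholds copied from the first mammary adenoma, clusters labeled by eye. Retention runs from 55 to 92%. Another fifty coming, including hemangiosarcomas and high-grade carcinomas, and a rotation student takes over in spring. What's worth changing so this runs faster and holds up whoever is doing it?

Change the copied QC thresholds first. Cutoffs from a benign adenoma may remove real populations from aggressive tumors, and sensible annotations won't reveal what's missing.

1. Audit the samples nearest 55% retention by clustering with minimal filtering and marking what was discarded. Markerless debris can go, but coherent tumor, endothelial or neutrophil clusters mean the filters need loosening.

2. Set thresholds per sample, starting at three median absolute deviations on log counts and log genes, with a floor near 200 genes. Flag cells before deleting them, and confirm that your canine annotation identifies mitochondrial genes. In necrotic tumors, a strict mitochondrial cutoff can remove many malignant cells that were dying in the tissue, so try a ceiling near 50% and subcluster the high-mitochondrial group. That ceiling is provisional and poor preparation looks similar, so check lineage markers and histology or cleaved caspase-3 staining before keeping them.

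3. Put CellBender, scDblFinder and QC into Snakemake or Nextflow, with one sample sheet, a container and fixed seeds. SoupX is easier if you lack a GPU. Watch for ambient hemoglobin in hemangiosarcomas.

4. Transfer broad labels from your fourteen samples with SingleR, reviewing uncertain clusters and each new tumor type by hand. Malignant hemangiosarcoma cells will probably be called endothelium, so check inferred copy number.

5. Generate a report per sample showing losses by filter and cell type, with a written rule to stop for review below, say, 70% retention.

Rerun the fourteen and pilot one or two of each new tumor type before freezing the settings. Then have the student process a finished batch from the README alone, and fix wherever they get stuck.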